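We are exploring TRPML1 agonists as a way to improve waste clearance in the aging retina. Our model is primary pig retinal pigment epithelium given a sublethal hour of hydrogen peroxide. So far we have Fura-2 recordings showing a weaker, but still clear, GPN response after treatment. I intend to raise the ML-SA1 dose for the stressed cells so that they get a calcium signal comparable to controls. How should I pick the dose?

Start with the same dose in both groups, because the stressed cells may respond more strongly. Flux through TRPML1 is roughly the product of channel number, open probability and Ca²⁺ driving force. Oxidation persistently raises open probability, and the resulting leak may be why your GPN response fell. As an arithmetic example, twice the opening with three quarters of the driving force gives 1.5 times the flux. Gating can win this way even in cells overexpressing the channel.

Titrate ML-SA1 on unstressed epithelium and select a concentration that leaves plenty of headroom. Give each coverslip either that dose or GPN, using matched cultures in Ca²⁺-free saline with 1 mM EGTA. Express each rise above baseline as peroxide divided by vehicle.

An agonist ratio over one alongside a GPN ratio under one points to tonic channel activity, and gives you no reason to increase the dose. Saturating agonist or nearly empty lysosomes could conceal the gain. This is an extrapolation to pig retina, so check for larger agonist-evoked currents by whole-endolysosome patch clamp.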